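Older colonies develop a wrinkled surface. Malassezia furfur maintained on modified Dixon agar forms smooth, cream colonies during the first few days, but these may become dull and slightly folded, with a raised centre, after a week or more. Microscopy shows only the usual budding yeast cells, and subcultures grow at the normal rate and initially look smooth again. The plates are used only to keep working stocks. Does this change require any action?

No action is needed. Malassezia furfur colonies commonly become dull, folded and raised as they age and the agar dries. Normal microscopy and smooth subcultures that grow at the usual rate indicate ordinary ageing.

Continue subculturing every one to two weeks from young growth, and keep plates bagged to limit drying. Room temperature is generally better than refrigeration for working plates, as Malassezia survives poorly in the cold. For experiments, use cultures of a consistent age, typically three to four days, which are also easier to suspend evenly.

Keeping a glycerol stock at −80 °C and returning to it every few months will limit drift from repeated passage. A purity check is only warranted if young subcultures begin to show mixed colony types or altered growth.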